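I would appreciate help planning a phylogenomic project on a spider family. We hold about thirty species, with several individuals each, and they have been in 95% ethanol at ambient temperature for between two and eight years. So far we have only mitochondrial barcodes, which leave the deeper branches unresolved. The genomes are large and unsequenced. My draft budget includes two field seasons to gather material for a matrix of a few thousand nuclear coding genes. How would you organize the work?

Spiders stored for years in 95% ethanol can retain enough RNA for good transcriptomes, even without refrigeration. Drying probably protects the molecules, and broken transcripts can be rebuilt from overlapping pieces. Your present collection may therefore deliver the whole matrix, with BUSCO recovery of roughly 90%, while recollecting would cost two seasons before you had full data.

Postpone the travel and take a few specimens, including your oldest, through the following workflow.

At the bench, use one entire individual per species and preserve a second as the voucher. Dry it on filter paper, then grind it to powder in a tube over liquid nitrogen. Isolate total RNA using 900 µl of TRIzol plus 8 µl of glycogen carrier, with larger volumes for large bodies. Run a Bioanalyzer Pico chip and advance the extracts with the best size distributions. Do not reject one on its integrity score, because arthropod 28S rRNA is often naturally split.

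For sequencing, synthesize and amplify cDNA by a low-input method and prepare Nextera XT libraries. Use a two-sided bead selection for 500–700 bp, and order 250 bp paired reads. Allow about one HiSeq 2500 rapid lane, or equivalent output, per 16 libraries.

For analysis, assemble in rnaSPAdes or Trinity, merge redundant sequences at 90% identity in CD-HIT, and call coding regions on the longest transcripts. Filter out prey and microbes. Identify orthologs using HaMStR against curated arachnid OrthoDB groups, requiring an E-value below 1e-20, and cross-check with OMA. Alignments should reach 200 amino acids and be no more than half missing.

Before scaling up, see how much of your BUSCO total is fragmented, whether coverage piles up at 3′ ends, and whether gene recovery levels off in read subsamples. There is no established failure rate, so reserve spares. Save fieldwork or DNA sequencing for species that keep failing.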